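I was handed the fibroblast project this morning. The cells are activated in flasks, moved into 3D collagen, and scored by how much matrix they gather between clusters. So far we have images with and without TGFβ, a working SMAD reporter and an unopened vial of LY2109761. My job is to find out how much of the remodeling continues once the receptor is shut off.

I am tempted to use plenty of drug and call whatever remains receptor independent. But I could be creating that remainder myself. This compound can curb remodeling near 2 µM and then drive it through MEK–ERK at 20 µM, with the reporter dark and the cells alive throughout.

So the collagen has to choose my dose. Once the existing images confirm a clear TGFβ effect, I will set up five threefold steps ending at 20 µM, added 90 minutes before the cytokine. Every dose gets a partner well without TGFβ, and all wells get equal DMSO, capped at 0.2%. If a partner well remodels more than vehicle, my drug is a stimulus.

For each dose, I will subtract the drug-plus-TGFβ signal from the TGFβ signal, then divide by the gap between TGFβ and vehicle. I want to see whether that fraction climbs and falls again before fitting anything.

I will keep the smallest effective dose that silences SMAD, spares the cells and leaves phospho-ERK over total ERK unraised. The evidence behind these concentrations is narrow, so my window may lie elsewhere.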